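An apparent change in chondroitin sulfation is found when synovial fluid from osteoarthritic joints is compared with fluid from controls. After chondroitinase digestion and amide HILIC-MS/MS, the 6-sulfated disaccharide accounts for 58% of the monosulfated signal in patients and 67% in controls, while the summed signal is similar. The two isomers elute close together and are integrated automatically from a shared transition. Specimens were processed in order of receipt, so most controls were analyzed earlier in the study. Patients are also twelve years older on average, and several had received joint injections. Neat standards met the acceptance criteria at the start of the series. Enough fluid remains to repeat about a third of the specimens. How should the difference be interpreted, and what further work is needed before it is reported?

Treat the difference as provisional, because disease is confounded with run order. A changed ratio with a steady sum could easily reflect declining resolution or a drifting integration boundary.

First, review the integrations blind to group and plot the 6-sulfated fraction and isomer resolution against run date within each group. Then redigest the available third, including both groups and early and late specimens, in one randomized batch. Establish near-baseline separation and intersperse a pooled QC and known isomer mixtures, since responses can differ. If your buffer contains calcium, which may degrade BEH Amide separation, add excess EDTA after digestion (2.5 mM final if that exceeds total calcium), even with heat inactivation, and check that resolution holds.

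If the gap disappears, it was probably analytical. If it persists, adjust for age and storage time and check it without the injected joints. Reduced 6-sulfation is plausible in osteoarthritis, but age also affects sulfation, so report an association only if it survives these checks.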